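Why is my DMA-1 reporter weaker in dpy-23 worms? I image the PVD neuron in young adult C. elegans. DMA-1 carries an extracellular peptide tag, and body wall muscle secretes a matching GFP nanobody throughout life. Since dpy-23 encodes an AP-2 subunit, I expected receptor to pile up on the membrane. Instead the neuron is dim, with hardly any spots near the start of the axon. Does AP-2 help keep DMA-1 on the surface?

Most people would first compare brightness and call it surface abundance. But nanobody enters with DMA-1, and enough can survive acidity and degradation to outshine the membrane. Losing AP-2 would then dim PVD even if surface receptor rose.

In wild type, compare summed punctate and diffuse GFP, using RAB-7 and AP-2 overlap to distinguish endosomes from surface clusters. Then measure total GFP and puncta per micron in both genotypes. If endosomes dominate and both measures fall, suspect reduced uptake. Internal dominance is only inferred for DMA-1, so check your strain.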